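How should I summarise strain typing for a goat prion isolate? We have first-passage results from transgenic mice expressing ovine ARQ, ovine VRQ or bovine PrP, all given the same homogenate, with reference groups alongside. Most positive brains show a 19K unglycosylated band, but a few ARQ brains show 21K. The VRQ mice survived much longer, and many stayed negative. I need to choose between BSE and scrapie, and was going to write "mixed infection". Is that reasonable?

The poor transmission to VRQ mice is your most telling observation, because it points towards BSE. The 21K brains do not demonstrate a mixture. Reference BSE alone can give that band in some ARQ lines, even when another line with the same sequence gives nothing but 19K. Nor does the 19K majority settle things, since scrapie often yields 19K in VRQ mice and especially in bovine PrP mice, probably through selection of a minor CH1641-like component.

Start by tabulating 19K, 21K and mixed patterns brain by brain, without pooling. Judge each line against its own BSE and scrapie references. With any 19K present, BSE remains possible.

Next, put a number on transmission in each line:

Efficiency = (positive animals / assessable animals) × survival score.

Negative animals lost before day 100 are not assessable. Take the score from the mean survival of the positives, using 1.00 for under 200 days, 0.83 for 200–299, 0.67 for 300–399, 0.50 for 400–499, 0.33 for 500–599 and 0.17 for 600 or more. For instance, a group with half its animals positive at a mean of 550 days would score about 0.17.

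Then compare the three values. The isolate is BSE-like if VRQ comes out lower than both ARQ and bovine PrP. Being lower than just one is not enough.

Now check the bovine PrP blots. A dominant diglycosylated band supports BSE, while much lighter glycosylation suggests scrapie-derived 19K. If you have wild-type RIII mice, expect 19K from BSE and 21K from scrapie, including CH1641-like scrapie.

If everything agrees, report "BSE-like" with the counts and efficiencies. Ruling BSE out requires both transmission and blots to favour scrapie. A conflict, or weak transmission in all lines, means "inconclusive".

This rule rests on very little BSE material, so confirm that your reference shows the VRQ dip. Low titre can skew it, and it has not been tested on true mixtures.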